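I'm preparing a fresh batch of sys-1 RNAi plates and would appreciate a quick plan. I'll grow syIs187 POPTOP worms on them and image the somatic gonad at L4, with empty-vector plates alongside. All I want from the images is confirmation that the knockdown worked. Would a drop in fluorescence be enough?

Yes. Trouble arises when gonadal brightness is used to classify genes, because mutants of the activator LIT-1 can be unexpectedly bright. Labs differ on that, so check with identically warmed mutants and controls before any such project.

You are only confirming depletion of SYS-1, which this reporter requires. Image stage-matched L4s at identical settings, subtract background, and divide the RNAi mean by the empty-vector mean. Expect roughly a tenth of the control signal, and accept a drop of that order as confirmation that your plates work.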